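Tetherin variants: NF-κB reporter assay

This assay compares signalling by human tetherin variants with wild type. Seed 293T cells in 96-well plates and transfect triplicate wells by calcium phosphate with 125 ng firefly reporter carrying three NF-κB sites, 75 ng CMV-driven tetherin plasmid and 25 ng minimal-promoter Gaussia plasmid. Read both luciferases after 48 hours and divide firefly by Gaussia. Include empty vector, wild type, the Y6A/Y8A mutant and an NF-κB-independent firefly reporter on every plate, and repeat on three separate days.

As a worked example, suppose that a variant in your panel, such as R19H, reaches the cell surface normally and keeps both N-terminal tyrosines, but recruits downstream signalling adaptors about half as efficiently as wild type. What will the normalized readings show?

The variant will give a firefly/Gaussia ratio below wild type but above Y6A/Y8A, which should lie near empty vector. The NF-κB-independent reporter should stay essentially unchanged.

Overexpressed tetherin clusters and signals through its cytoplasmic tail, so weaker adaptor recruitment lowers reporter output even when surface delivery and both tyrosines are intact. High expression could narrow the gap if the pathway approached saturation, but it is unlikely to invent one here, because both proteins reach the surface normally from the same promoter and DNA dose, and the recruitment defect is intrinsic to the variant. Expect a partial loss across the three days, roughly half of wild-type induction, although the response need not be strictly proportional.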